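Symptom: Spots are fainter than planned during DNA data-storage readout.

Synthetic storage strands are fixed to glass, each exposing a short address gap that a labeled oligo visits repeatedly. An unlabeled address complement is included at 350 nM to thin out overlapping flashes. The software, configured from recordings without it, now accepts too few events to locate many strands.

The flashes may have become shorter. Besides occupying empty addresses, a complement at 100–600 nM can curtail probe binding without any designed toehold, so the original timing settings may miss events.

Record with shorter exposures while titrating from zero, using the exact complement and a one-base mismatch separately. Fit flash duration and measure frequency at every level. If duration falls, reset the exposure and minimum event length, or use less complement.

This behavior is not seen in all laboratories. Verify it in your buffer, and assume ordinary blocking if durations do not change.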